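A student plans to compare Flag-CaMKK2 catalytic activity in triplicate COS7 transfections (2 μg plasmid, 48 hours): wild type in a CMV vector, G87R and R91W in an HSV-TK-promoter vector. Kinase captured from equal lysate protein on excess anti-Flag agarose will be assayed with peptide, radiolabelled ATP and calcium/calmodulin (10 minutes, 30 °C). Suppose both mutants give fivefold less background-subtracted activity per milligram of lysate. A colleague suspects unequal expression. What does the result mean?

Let's start with what the counts respond to. Phosphate on the peptide reflects the amount of captured kinase multiplied by the activity of each molecule. Because the anti-Flag agarose is in excess, it collects essentially all the soluble tagged kinase, so expression differences pass straight into the assay. Equal lysate protein matches only the bulk cellular material.

Now let's imagine that both mutations are harmless. Wild type is driven by the strong CMV promoter and the mutants by the much weaker HSV-TK promoter. We need only a fivefold expression gap to explain everything, and a gap of roughly tenfold or more is quite plausible. We would then see both mutants fall by a similar amount, just as described. Equal plasmid mass and triplicates would simply reproduce that bias.

Could a contaminating kinase or trapped ATP be responsible? An empty-vector pulldown would measure those signals, and they are unlikely to create a fivefold gap after subtraction.

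So the colleague's concern is well founded: unequal expression is the likeliest major contributor, and the result does not establish a catalytic defect. The mutants could be impaired, normal or even more active per molecule. We should put all three constructs in the same vector, quantify Flag-CaMKK2 in the assayed immunoprecipitates by a blot within its linear range, and compare initial rates per amount of kinase. Only a deficit remaining after that normalisation would show that G87R or R91W reduces activity.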